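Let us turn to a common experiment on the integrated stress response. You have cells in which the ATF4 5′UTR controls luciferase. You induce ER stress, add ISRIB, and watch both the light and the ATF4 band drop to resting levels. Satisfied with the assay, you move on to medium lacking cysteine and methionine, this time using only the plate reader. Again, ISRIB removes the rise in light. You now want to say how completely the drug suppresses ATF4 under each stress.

For starvation, you cannot say yet. Blot those starved, drug-treated cells and you should expect a band somewhere between the fed and starved levels, even with luciferase at baseline. The agreement you saw under ER stress does not transfer.

Why not? We do not know for certain. Starvation induces the reporter weakly, so a leftover response is easy to miss. Cells short of amino acids may struggle to make luciferase. And the real protein depends on its own transcription and turnover, which the reporter does not follow.

So you calibrate every stress separately. First, set up unstressed and stressed cells, each with and without drug, and include tunicamycin with and without drug to show what a full block looks like. Collect luciferase and blot samples at the same moment.

Second, look at fold induction before you normalize. If the signal barely rose, its return to baseline tells you little.

Third, work out fractional inhibition twice, once for light and once for band intensity. The formula is (S − I)/(S − U), with S for stressed, I for stressed plus inhibitor, and U for unstressed. Distrust it when the denominator approaches your replicate noise.

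Fourth, report both values, and let the blot decide anything you say about ATF4 protein.

Does a surviving band mean your drug has gone off? If it blocked the tunicamycin response, it is active. Phosphorylated eIF2α should persist too, because ISRIB works downstream of it. To pursue the band, titrate the drug and look for a plateau, then measure ATF4 mRNA and protein decay.

The evidence here is narrow. It covers HEK293T cells at one dose, and differences in sampling time could contribute. You will have to measure the size of the gap yourselves, and you should not assume it holds for every way of activating GCN2.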